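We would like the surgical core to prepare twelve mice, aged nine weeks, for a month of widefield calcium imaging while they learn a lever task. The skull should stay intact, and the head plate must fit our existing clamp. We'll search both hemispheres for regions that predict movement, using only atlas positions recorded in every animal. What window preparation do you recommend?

Because you need the same positions in all subjects, a permanent gap in any one becomes a gap in the whole dataset. Such gaps readily arise when a transparent layer sets by its own chemistry: the operator runs out of time to remove air, and some faults show only after hardening.

The customary cyanoacrylate and methacrylate coverings can behave this way. Small patches in different places across twelve mice could remove a substantial part of your shared map, perhaps including the region you hope to discover.

We recommend NOA61 under glass, since nothing sets until we have approved the window and switched on the UV. We would omit pretreatment, as EDTA brings no measurable gain in visible vessels and urea-detergent clearing seldom lasts.

After gluing the plate, we would wait ten minutes, place a central drop, seat a 10 mm coverslip and fill from its margins. Once every bubble is out, we would shield the eyes and cure at 310–330 nm, typically for two to five minutes. Please keep the windows capped between sessions.

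Reports from other labs are mixed, so let us start with two animals. Take speckle flow maps on surgery day and weekly, and divide the black, obscured area by the window area to check coverage.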